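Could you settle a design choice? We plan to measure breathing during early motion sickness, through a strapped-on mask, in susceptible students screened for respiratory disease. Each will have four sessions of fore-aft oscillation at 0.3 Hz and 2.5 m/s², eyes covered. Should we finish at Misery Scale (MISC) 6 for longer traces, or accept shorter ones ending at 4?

The usual worry with masks is breathing difficulty, which your screening largely addresses. I'd look instead at whether your endpoint leaves time to act. Ordered categories tell you what comes next, but never how soon, and several can go by before anyone responds.

You would need to halt the sled and undo the straps between mild nausea, at 6, and vomiting, at 10. With this motion, something like one repeat participant in four retches or vomits within 30 seconds of reaching 6, for unknown reasons. The figure is rough, but vomiting into a mask risks aspiration.

Choose 4, because once nausea starts you have no interval you can rely on. Give riders a hand signal for immediate changes, and stop at 4 or higher even if they seem stable. That threshold hasn't been validated, so use a quick-release mask, remove it on stopping, and pilot unmasked first, with observation continuing after the motion ends.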